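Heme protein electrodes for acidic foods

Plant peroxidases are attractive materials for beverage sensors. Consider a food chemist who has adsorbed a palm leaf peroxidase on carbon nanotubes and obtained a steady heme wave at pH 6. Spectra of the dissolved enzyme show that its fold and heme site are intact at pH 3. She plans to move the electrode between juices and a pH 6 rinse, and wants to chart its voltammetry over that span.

The working range belongs to the protein and its support together. Solution spectra cannot establish it, because some proteins that withstand acid when dissolved lose their electrochemical response permanently when acidified on a surface. Rinsing may therefore restore nothing. The probable cause is a structural change in protein that remains bound, although how often this happens is poorly known.

Finish the indispensable measurements at pH 6 before any acid exposure. Then assign unused electrodes to pH 5.5, 5.0 and so on downward. Record each at pH 6 before and after its excursion, subtract the baselines, and calculate:

Recovery = peak area afterward / peak area beforehand.

A control receiving identical transfers among pH 6 buffers shows the loss due to handling. The usable range ends where recovery drops clearly below the control's. Discard unrecovered films, and assign no midpoint to a collapsed wave.

To investigate a failure, repeat under a dialysis membrane to prevent escape and add salt to test for reversible electrostatic effects. Continued loss implicates the surface. If the juices lie below the limit, try another support and measure its range anew.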